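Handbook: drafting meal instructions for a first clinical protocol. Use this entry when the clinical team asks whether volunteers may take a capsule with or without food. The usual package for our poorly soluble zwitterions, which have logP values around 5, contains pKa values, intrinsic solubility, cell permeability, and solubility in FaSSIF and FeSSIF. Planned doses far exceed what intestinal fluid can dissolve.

The usual approach fits micelle partition coefficients to standard media, but these lack fatty acids. Oleic acid can roughly halve fasted solubility, so the model may inflate fasted exposure and wrongly suggest that meals hardly matter.

1. Prepare both media with and without added lipids, to isolate their effect. Use oleic acid and cholesterol at 0.53 and 0.027 mg/mL for fasted medium, and 6.5 and 0.72 mg/mL for fed.
2. Measure fasted solubility at pH 6.5 and fed at pH 5, 6.5 and 7, because the fed shift can reverse with pH.
3. Fit neutral and ionized coefficients separately to the standard and supplemented pairs, starting with fasted pH 6.5 and fed pH 5. The usual equation has no composition term, so pooling hides the difference.
4. Simulate both meal states with each set. Provisionally base the instruction on the supplemented set, but report both, since the supporting evidence is narrow.
5. Revisit the instruction when fasted clinical exposure is known. Fed agreement cannot validate the coefficients if permeability limits fed absorption.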